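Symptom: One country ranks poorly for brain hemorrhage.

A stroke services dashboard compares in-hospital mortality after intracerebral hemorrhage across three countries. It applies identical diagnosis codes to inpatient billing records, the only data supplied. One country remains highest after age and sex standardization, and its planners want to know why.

Check how each country bills emergency department deaths. A country that counts them as inpatient stays looks worse beside countries that omit them. If practices differ, remove all stays with identical admission and discharge dates, including survivors, in every country. Divide the remaining deaths by the remaining cases, standardize again, and show both versions. This understates absolute mortality and hides some early care. The evidence comes from heart attacks in two countries, so check its relevance to hemorrhage by comparing each country's share of deaths on the arrival day.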